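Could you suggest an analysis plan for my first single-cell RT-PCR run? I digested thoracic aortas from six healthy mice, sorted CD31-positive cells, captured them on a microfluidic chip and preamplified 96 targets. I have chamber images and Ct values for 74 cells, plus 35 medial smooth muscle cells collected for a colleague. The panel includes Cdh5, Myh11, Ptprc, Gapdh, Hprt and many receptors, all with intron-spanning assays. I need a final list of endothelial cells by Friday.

Your cells came from a wall dominated by smooth muscle, and preamplification makes even trace transcripts detectable. Every real endothelial cell may therefore show a little Myh11, so demanding its absence could leave your list empty.

1. Keep visually confirmed single cells expressing Gapdh and Hprt, and drop Ptprc-positive cells.
2. Plot Myh11 Ct for your Cdh5-positive cells beside your colleague's smooth muscle cells. This comparison matters most, because it distinguishes a shared weak signal from contaminants at full muscle strength.
3. Average the two groups' median Ct values. If that value lies in a clear gap, keep candidates with a higher Ct or no signal. Flag any overlap as ambiguous.
4. Check that retained cells generally express Gpr116 and Eltd1, with little or no Lgr6 and Mrgprf. Strong expression of both pairs suggests a doublet.
5. Count the losses at each filter, then repeat with the cutoff moved one or two cycles.

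The evidence for this background is limited and its source is unresolved, so let your own plot decide whether the allowance is needed.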